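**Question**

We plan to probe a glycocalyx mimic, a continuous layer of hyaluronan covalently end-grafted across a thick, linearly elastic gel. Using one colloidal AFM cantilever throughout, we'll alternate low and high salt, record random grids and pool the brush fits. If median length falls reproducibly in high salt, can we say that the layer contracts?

**Best answer**

Many would worry about calibration differences between probes, but you use the same one for both conditions.

The more interesting issue is that you apply one model at every position. Wherever an assumed component is missing, a fit can manufacture it from some other part of the signal. On excised arteries, bare cells that stiffen with depth yield false short brushes, so pooling makes lost coverage resemble thinning. Those curves must be classified, with coverage reported separately and length taken from covered sites.

That error needs bare sites. Your layer is continuous and covalently anchored, so changing the salt leaves a brush under every contact. Pool the fits as planned, take a median for each gel in each buffer, and compare the paired values across independently made gels. A consistent drop supports contraction, as expected when salt screens the chains' charges.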